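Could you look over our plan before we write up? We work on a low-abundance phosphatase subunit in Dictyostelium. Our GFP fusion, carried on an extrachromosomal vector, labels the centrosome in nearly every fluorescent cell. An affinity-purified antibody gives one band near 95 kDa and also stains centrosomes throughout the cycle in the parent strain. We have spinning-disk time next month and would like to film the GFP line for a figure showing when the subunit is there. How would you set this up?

I would build a different strain first. Excess fusion can occupy the centrosome when the native subunit would not. Your antibody could independently mislead you by binding a permanent coiled-coil protein also near 95 kDa. Both errors look like permanence, so your timing is still open.

1. Knock codon-optimized mNeonGreen into the native gene. Flank the tag and resistance cassette with the last 500–700 coding base pairs, minus the stop codon, and 500–700 downstream base pairs. Add no promoter to the fusion. Linearize, transform and confirm by genomic PCR.
2. If it is dim, switch to tandem mNeonGreen and leave expression alone.
3. Check growth, development and mitotic duration against the parent.
4. Coexpress red tubulin and film random fields gently, taking about ten slices, 0.3 µm apart, every 15 seconds.
5. Score arrival and departure relative to interphase microtubule breakdown, anaphase and cytokinesis.

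If a healthy knock-in shows only a brief visit, favor that result and write "not detectable" for other stages. Cross-reaction remains a guess until tested, so stain null or depleted cells if you can.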